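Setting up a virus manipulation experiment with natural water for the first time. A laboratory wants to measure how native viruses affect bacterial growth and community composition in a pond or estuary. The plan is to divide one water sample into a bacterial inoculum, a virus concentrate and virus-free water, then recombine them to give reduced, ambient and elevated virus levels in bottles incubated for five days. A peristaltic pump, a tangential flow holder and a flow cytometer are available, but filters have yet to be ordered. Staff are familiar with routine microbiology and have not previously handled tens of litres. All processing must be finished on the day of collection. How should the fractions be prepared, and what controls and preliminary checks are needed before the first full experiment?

Use sequential filtration, ordering a 0.2 µm capsule, 0.8 to 1 µm polycarbonate filters, a coarse prefilter, and 0.2 µm and 30 kDa cassettes. About 0.5 m² of ultrafiltration membrane suits 20 litres, if the pump can supply its crossflow.

1. Collect 20 litres in acid-washed carboys, keep at field temperature, and prefilter down to 0.8 to 1 µm to remove most grazers.
2. Concentrate bacteria on the 0.2 µm cassette, then pass its permeate through the capsule.
3. Concentrate that filtrate about 50-fold at 30 kDa, below roughly 10 psi. This yields virus concentrate and nominally virus-free permeate.
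4. Wash the bacteria with three to five volumes of that permeate.
5. Inoculate triplicate one-litre bottles at 10% of natural bacterial abundance, adding no viruses, ambient levels or three times ambient, based on counts.

Include heat-inactivated concentrate, since concentrate also supplies organic matter, plus uninoculated permeate, uninoculated concentrate and whole water. Incubate in the dark at field temperature, count daily, and collect DNA initially and finally. Viruses will rebound in the reduced treatment, so early samples matter.

Rehearse once at full volume, timing each step and measuring recovery and carryover. Little virus should pass 30 kDa, but pore sizes vary, so count viruses in the permeate too and refilter if it reads above the blank. Confirm that the cytometer resolves SYBR Green-stained viruses against buffer blanks, and flush new cassettes thoroughly, because their glycerol preservative feeds bacteria.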